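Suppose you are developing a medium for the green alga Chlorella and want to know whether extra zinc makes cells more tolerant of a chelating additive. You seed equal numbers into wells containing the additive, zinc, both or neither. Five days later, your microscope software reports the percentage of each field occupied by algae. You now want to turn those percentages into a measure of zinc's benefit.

Let starting coverage be a, let a fraction f remain viable, and let those survivors expand by a factor R. If dead cells stay visible, coverage is approximately

A = a(1 − f) + afR = a + af(R − 1).

Under complete arrest, R = 1, so A = a. Viability has dropped out of the equation, and no amount of replication can reveal it.

To bring f back, you must let R exceed one. After the day 5 reading, move all cultures into ordinary medium lacking the additive and extra zinc. Spin down and return floating cells gently, treating every well alike. Read coverage again about four days later.

For each reading, subtract additive-only coverage from additive-plus-zinc coverage. If survivors expand similarly, this difference is a(R − 1)(f₁ − f₀), where f₁ is viability with zinc and f₀ is viability without it. A gap that opens only after the change indicates preserved capacity to regrow.

Whether Chlorella behaves this way needs checking across several doses. Raise the dose if both groups rebound equally, and lower it if neither does.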